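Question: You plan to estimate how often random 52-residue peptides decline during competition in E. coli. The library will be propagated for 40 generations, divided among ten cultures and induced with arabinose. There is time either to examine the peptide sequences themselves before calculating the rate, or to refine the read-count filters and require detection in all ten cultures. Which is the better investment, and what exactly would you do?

Model answer: All the cultures descend from one long-propagated source. Any relatives that arise in such a source are handed to every replicate, so checks of reproducibility can confirm that they exist without showing that they are independent.

Stricter filters would thus remove sporadic errors but could retain a large family of real mutants. If that family declines, decline will seem too common, and if it prospers, too rare. The interval will be too tight in both cases.

Examining the sequences is better, because it allows families to be counted as the independent units. Calculate pairwise mismatches, including flanks, and apply single-linkage clustering across several cutoffs, choosing one where membership holds steady. Represent each family by its most precisely measured peptide. Divide significantly declining representatives by total families, use those counts for the interval, and report the sequence total alongside.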